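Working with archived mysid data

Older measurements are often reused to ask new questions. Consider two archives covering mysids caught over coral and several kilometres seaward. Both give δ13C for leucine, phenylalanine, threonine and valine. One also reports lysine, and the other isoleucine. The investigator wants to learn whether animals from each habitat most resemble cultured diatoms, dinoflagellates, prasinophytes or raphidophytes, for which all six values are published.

Choose the archive containing isoleucine. Although both offer five amino acids, the four algal groups remain separable without lysine, while losing isoleucine merges diatoms with prasinophytes, the very pair that can distinguish reef from offshore feeding. Combining the archives on shared columns would also sacrifice it.

Because support comes from only one library, verify each panel. Centre every culture on its own mean for that panel, fit a linear discriminant classifier, and examine cross-validated errors pair by pair. Wherever diatoms and prasinophytes are confused, report them together.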